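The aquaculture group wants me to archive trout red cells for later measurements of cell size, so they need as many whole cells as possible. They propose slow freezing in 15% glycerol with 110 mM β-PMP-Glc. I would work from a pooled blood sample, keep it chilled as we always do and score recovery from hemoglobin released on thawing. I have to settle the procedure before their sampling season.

Keeping everything cold might waste the additive. With human red cells it lifts survival from about a third to half after 5–10 minutes at room temperature, but gives no benefit after brief icing or immediate freezing. I cannot assume that window for trout.

I will split the pool into replicate additive and control tubes, frozen directly, after 10 minutes on ice or after 10 at room temperature. If the warm tubes show the greatest gain over their controls, that step goes into the procedure. Equal gains mean we stay chilled, and no gain means I titrate upward and downward.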